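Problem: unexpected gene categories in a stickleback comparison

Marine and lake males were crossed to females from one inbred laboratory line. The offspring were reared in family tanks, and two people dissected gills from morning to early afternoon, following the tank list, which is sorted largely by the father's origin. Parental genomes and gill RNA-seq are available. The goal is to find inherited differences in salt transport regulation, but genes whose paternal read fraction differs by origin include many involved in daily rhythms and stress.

The sorted tank list is the telling detail, because it ties ancestry to dissection time. Later fish have a different clock phase and have experienced more disturbance. If two alleles respond unequally to either, their ratio shifts despite their sharing a cell. In field plants, order can affect more genes than ancestry within a couple of hours. The effect may be smaller in an aquarium room, so estimate it from your own fish.

1. Recover order, time, dissector and tank position, and plot origin against order. This decides whether the comparison is usable.

2. If the origins do not overlap, report the differences as confounded. Correction would be extrapolation, and finding no slope within either group does not make the comparison safe.

3. In that case, sample remaining siblings. House marine and lake families in neighbouring tanks within randomised blocks, and have both dissectors alternate origins while keeping full records. Faster dissection and age matching cannot replace this.

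4. Build counts from SNPs found in parental DNA and phased against the laboratory line. Exchange alleles and remap to eliminate biased reads. Per fish, retain sites showing both alleles, with a minimum of ten reads and an absolute log2 ratio under two. This sacrifices the strongest true imbalances. Tally each assignable read once per gene.

5. With overlapping groups, fit log2(paternal/maternal) = origin + block + dissector + a cubic order curve per dissector, using precision weights. Account for family and other design covariates, and reduce the curve if fish are scarce.

6. Give gene totals for both order and origin, and set adjusted origin effects beside unadjusted ones. Linear drift contributes its slope multiplied by the separation between mean dissection times.

7. Confirm that each fish's log ratios are about symmetric around zero, that variance exceeds read sampling noise, and that siblings are most alike where haplotypes match. Confounded data can pass all three checks.

Genes that persist are evidence of cis-regulatory divergence in gills under these rearing conditions. Showing adaptation to salinity takes further work.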